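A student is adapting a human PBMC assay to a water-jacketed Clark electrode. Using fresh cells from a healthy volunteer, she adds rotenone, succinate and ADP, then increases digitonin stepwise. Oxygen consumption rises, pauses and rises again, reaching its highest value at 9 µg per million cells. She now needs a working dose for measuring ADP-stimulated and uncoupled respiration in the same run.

**Should she adopt 9 µg per million cells?**

No. In PBMCs, this two-phase titration peaks at a dose that depresses uncoupled capacity (E) during a full assay. Changing the electrode does not change how cells respond to detergent.

**What experiment should decide the dose?**

She should give separate suspensions, each containing at least 5 million cells/mL, 2, 3, 4, 5 or 6 µg per million cells alongside pyruvate and malate. About 15 minutes later, ADP, glutamate and succinate give ADP-stimulated capacity (P). Small FCCP steps, without oligomycin, give E. After subtracting respiration resistant to rotenone and antimycin A, she keeps the dose with E/P closest to 1 and both rates high.

**How should she interpret the other doses?**

E above P suggests underdosing, since FCCP enters cells that ADP cannot. E below P suggests overdosing, once FCCP overshoot is excluded, because electron transfer has just sustained the higher rate. Losing both rates means excess, whatever their ratio. These rules rest on limited evidence, so she should confirm her choice with another healthy donor.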